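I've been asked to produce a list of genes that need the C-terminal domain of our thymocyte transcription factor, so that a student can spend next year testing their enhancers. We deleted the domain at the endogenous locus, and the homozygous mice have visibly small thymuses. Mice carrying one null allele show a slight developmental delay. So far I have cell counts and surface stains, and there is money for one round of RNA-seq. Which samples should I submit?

Homozygotes are tempting, but I haven't measured their protein. If this domain restrains its own gene, they could make two to three times the normal amount, keeping real targets expressed and off my list. Small thymuses don't exclude that.

I'll cross deletion carriers with null carriers now. Then I'll stain stage-matched cells for a retained epitope, subtract null background, and divide by the similarly corrected wild-type signal. Whichever is nearer one, deletion-over-null or homozygote, gets sequenced against wild type. The precedent is only one factor, so my staining has to decide.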